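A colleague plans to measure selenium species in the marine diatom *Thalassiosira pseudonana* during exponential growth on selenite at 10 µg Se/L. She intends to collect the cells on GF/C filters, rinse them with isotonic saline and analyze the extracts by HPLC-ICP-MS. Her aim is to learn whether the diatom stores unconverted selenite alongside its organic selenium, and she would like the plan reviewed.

Most people would start just as she does, by filtering, rinsing and reading the selenite peak as a cellular store. Yet in stationary-phase *Effrenium voratum* and non-calcifying *Gephyrocapsa huxleyi* at 100 µg Se/L, that peak depends on handling. GF/C filters leave more selenite than centrifugation, and plain washes leave more than phosphate washes, while organic selenium is largely unaffected by washing. Her diatom and conditions need their own check.

She should split one culture and centrifugally wash triplicate pellets three times in isotonic saline with or without 25 mM phosphate. She should match pH, osmolality, timing and extraction, include a cell-free medium blank, and calculate peaks per recovered cell.

If selenite alone drops, she should adopt phosphate for organic selenium work, though this will not reveal where the selenite was. If organic peaks also drop, she should suspect leakage and omit phosphate. If selenite holds steady, she should keep plain washes, recognizing that both may leave external selenite. For her storage question, she should report both treatments as putative, wash-resistant selenite.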